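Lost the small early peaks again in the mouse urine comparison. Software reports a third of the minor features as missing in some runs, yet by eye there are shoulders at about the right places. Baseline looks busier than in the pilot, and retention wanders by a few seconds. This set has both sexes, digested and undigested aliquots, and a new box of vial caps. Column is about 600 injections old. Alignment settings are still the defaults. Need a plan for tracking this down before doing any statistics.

Most likely the peaks are there, but drift and lost resolution are defeating peak picking and alignment.

1. Check extracted ion traces for ten missing features. If they're present, align on internal standards, set the tolerance just above the drift, tune deconvolution for shoulders and enable gap filling.
2. Run old-cap, new-cap and enzyme blanks. Extra siloxanes with new caps mean switching back. Exclude blank-derived features.
3. Sort missingness by run order, sex and digestion. Run-order trends suggest the instrument, while group patterns may be real chemistry.
4. Rerun a pilot standard. If early peaks have broadened, check for leaks, change the liner and trim 30 cm. Replace the column if that fails.
5. Reprocess everything together, rerunning unresolved samples in random order with pooled QCs. Keep features with QC variation below 30%, and never enter gaps as zeros.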